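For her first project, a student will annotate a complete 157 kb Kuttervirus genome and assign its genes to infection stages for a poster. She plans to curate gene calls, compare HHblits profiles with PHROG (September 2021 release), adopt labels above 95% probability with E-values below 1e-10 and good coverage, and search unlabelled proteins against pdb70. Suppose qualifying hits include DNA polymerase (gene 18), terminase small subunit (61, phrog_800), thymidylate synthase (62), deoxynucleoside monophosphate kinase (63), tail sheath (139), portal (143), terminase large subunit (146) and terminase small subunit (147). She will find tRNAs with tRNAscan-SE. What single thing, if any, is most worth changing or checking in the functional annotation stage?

Her thresholds are strict enough to make chance matches unlikely, and requiring good coverage guards against naming a whole protein from one shared domain. The older PHROG release may leave some genes unlabelled, but the pdb70 search partly covers that, and a few unknowns will not spoil a poster. These scores establish homology to a family, however, and say nothing about whether that family was named correctly.

That matters because your list contains two terminase small subunits, where a phage of this kind is expected to have one. Gene 147 sits beside the large subunit and close to the portal and tail sheath, just where a packaging gene belongs. Gene 61 lies far away, next to thymidylate synthase and a deoxynucleoside monophosphate kinase. A duplicated or displaced packaging gene is possible, but small terminases are poorly conserved and their labels can spread through databases on weak evidence. Terminal redundancy is also a poor explanation for two copies in such different neighbourhoods.

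The more economical reading is that gene 61 really belongs to phrog_800 but inherits a wrong label. Its neighbours suggest a role in nucleotide metabolism, perhaps related to the modified thymidine that these phages are, as I recall, known to make, although position alone cannot establish that. Her workflow would miss the error because only unlabelled proteins go to pdb70. She would then place a likely early or middle gene in late packaging on the poster.

The one check I would add is to search gene 61 against pdb70 despite its qualifying hit, and judge the result alongside its neighbours. Its terminase label is probably wrong, so unless that search independently supports it, she should keep gene 147 as the small subunit and give gene 61 either the function the search supports or no assigned function or stage.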